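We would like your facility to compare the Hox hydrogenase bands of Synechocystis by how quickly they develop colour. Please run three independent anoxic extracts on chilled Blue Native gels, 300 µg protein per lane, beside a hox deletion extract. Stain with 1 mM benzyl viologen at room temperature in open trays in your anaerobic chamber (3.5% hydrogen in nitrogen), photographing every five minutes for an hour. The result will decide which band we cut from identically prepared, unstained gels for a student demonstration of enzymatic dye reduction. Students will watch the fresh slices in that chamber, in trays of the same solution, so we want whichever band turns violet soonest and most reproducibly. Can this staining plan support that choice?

Let's see whether 3.5% hydrogen can drive the colour at all. Near pH 7, it puts the hydrogen couple at about −370 mV, and benzyl viologen sits around −360 mV, so a substantial fraction of the dye can be reduced. Only a little is needed to see violet, and open trays allow hydrogen to be replenished. Oxygen would bleach the dye and inhibit Hox, but the extracts are anoxic and staining happens inside the chamber. Any exposure during electrophoresis could cause a reactivation lag, although identically prepared demonstration gels should share that lag.

Then there's what speed actually measures. A band might colour first because it holds more enzyme or activates sooner, so we couldn't rank specific activities this way. But you just want the slice that turns violet first, and either reason serves. Three independent extracts will show whether the order repeats, and the deletion lane will reveal colour unrelated to Hox. Coomassie and native pigments give a background, but the photographs will distinguish that from newly developing violet.

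Reduced viologen also diffuses, so could we credit the wrong band? A small dye spreads roughly half a millimetre in five minutes, which means early frames should locate the source even if later ones blur. If two bands tie within one interval, the more consistent one will do for a class.

What about moving from a whole gel to slices? Cutting adds edges where dye can escape, but exchange already occurs mainly through the broad faces of a thin gel, so I wouldn't expect the order to change. The solution and atmosphere are the same, and the blue and pigmented bands provide landmarks for cutting.

So yes, the comparison closely rehearses the demonstration and supports your choice. Run it as planned, and cut the Hox-dependent band that colours earliest consistently across the three extracts.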